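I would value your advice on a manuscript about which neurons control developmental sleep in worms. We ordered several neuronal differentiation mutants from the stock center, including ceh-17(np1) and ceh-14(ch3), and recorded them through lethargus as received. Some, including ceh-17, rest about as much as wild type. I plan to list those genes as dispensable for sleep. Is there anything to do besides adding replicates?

Genotype and outcross the strains before calling any gene dispensable. A stock comparison tests the entire background, and replicates only make a biased estimate more precise. The ceh-17 stock carries fln-2(ot611) and has a quiescence deficit that surfaces after outcrossing.

Start by sequencing the ot611 site in every mutant, control and mating strain. Backcross to verified wild type, keeping each target mutation and confirming that ot611 is absent. Then record wild type, original and outcrossed animals together, comparing quiescent fractions, bout durations and lethargus length.

Meanwhile, pair each sleep bout in your movies with the preceding motion bout. Test the interaction between genotype and motion duration, accounting for repeated measurements within animals. Wild type compensates for long activity with longer sleep, whereas ceh-17 mutants do so poorly in either background.

A ceh-14(ch3) stock also carries ot611, but masking there needs its own test. Even for ceh-17, another variant could be responsible until ot611 is reintroduced alone. For now, write only that the tested strains had similar total quiescence.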